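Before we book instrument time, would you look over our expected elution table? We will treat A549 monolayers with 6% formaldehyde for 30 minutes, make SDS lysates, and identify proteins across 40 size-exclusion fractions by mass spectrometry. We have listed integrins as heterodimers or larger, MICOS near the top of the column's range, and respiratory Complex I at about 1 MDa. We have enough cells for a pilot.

Change the Complex I entry to "mostly monomers, late fractions." The other two entries are reasonable. SDS separates any subunits that fixation has not joined, and complexes exposed to the mitochondrial matrix can come apart despite this much formaldehyde. I would predict the same for the 28S mitoribosomal subunit. Although MICOS shares the inner membrane with Complex I, its survival cannot validate that row.

Spend the pilot chiefly on finding out which compartments are adequately fixed.

Start with immunoblots across several formaldehyde concentrations. Look for a dose that moves the bulk of tubulin beyond dimers without pushing the bulk of GAPDH beyond tetramers. That establishes cytosolic performance only, so include an integrin, a MICOS subunit and a matrix-arm protein such as NDUFS3.

Next, lyse in 4% SDS without exceeding 37 °C, and use 0.2% SDS as the running condition. A 1,000 Å column gives a working range of approximately 8 kDa to 2 MDa. Run your standards the same way, since denatured proteins migrate differently. Heat to 95 °C to undo the links only once the fractions are collected.

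For the analysis, express each peak's apparent mass as a multiple of that protein's monomer mass. Multiples close to one across Complex I suggest that it has fallen apart. Drop multiples of roughly two or below, along with void material, before calling interactions. Report the median pairwise Pearson correlation together with peak location, because released subunits of similar mass also travel together.

Finally, run unfixed cells under native conditions. Intact Complex I there, alongside monomers in the fixed sample, most likely means too few crosslinks, and you should rely on the native profile. Changing the dose or moving to NHS-diazirine chemistry would be exploratory.

This pattern has little supporting evidence across cell lines, and its mechanism is unsettled, so let your pilot decide the final table.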